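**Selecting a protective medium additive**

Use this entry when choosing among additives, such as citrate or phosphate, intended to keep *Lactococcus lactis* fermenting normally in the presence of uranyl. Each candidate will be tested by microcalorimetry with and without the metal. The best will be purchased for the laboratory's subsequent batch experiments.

Ranking by early growth rate is customary, but could reward a useless additive: in one *L. lactis* strain, uranyl barely slows early growth anyway and instead suppresses the second heat peak.

1. Record triplicates until heat flow nears baseline, to capture late inhibition.
2. Subtract cell-free blanks, because additives and metal can react.
3. Plot heat flow against cumulative heat to expose peak changes, retaining time plots for lag.
4. Include additive-free cultures to establish what needs rescuing.
5. Choose the additive that best preserves every phase relative to uranyl-free controls.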